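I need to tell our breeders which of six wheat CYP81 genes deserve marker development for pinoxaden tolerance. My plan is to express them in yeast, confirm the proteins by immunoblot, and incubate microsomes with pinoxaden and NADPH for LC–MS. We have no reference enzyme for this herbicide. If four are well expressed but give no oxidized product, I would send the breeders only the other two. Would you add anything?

Nothing here shows that your microsomes would catch weak pinoxaden turnover. Certain wheat CYP81s give small amounts of product in yeast cultures but none detectable in microsomes, possibly because exposure in culture is longer. A good immunoblot does not rule this out. Give each negative strain 25 µM pinoxaden in 1 mL of induced culture for 24 hours at 30 °C, then compare its supernatant with an empty-vector control by LC–MS. If it is still blank, check substrate stability and cell extracts. Keep any gene that gives product in either format on the breeders' list.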